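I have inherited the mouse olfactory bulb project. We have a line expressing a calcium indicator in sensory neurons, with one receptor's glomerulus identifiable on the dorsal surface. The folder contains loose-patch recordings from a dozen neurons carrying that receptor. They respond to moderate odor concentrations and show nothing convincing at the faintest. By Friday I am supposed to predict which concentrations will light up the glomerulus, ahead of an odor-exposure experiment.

My first impulse is to copy the electrode threshold, but that could put mine too high. Twelve cells are a tiny sample beside the hundreds or more feeding this glomerulus. Their small increments add together while independent fluctuations partly cancel.

I need a plausible rate increase from the confidence interval and dose curve (Δr), the standard deviation of rate between trials (σ), and the labeled axon count (N). Then d′ = Δr√N/σ. Four hundred axons would give twenty times the single-cell value, at best. Breathing could correlate the noise, and the microscope adds its own.

I will tentatively predict a small signal just below the spike threshold. The evidence comes from flies and is slim, and our two rigs deliver odor differently, so I must bracket concentrations directly. I will outline the entire glomerulus, average ΔF/F per mouse, and require dose-dependent responses above the blank.

For the exposure experiment, I will request fresh spike dose-response curves. Adaptation can reduce firing while terminal calcium holds steady, so unchanged images would settle nothing.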